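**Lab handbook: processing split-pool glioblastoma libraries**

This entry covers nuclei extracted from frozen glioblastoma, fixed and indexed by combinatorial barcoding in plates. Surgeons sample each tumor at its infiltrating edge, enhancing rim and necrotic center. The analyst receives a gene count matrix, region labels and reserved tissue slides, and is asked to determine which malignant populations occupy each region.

1. Admit nuclei with up to roughly 50% mitochondrial UMIs. Death before surgery can elevate this share, so a 5% rule could largely empty the central samples of cancer cells.
2. Cluster, then check mitochondria-rich groups for lineage and copy-number changes, because percentage alone cannot distinguish tumor from debris.
3. Seek cleaved caspase-3 on the slides, since isolation cannot have caused that staining.
4. Preserve corroborated groups and delete unidentifiable, low-complexity ones, which probably represent damage.
5. Recompute regional comparisons without the mitochondria-rich groups, because this allowance is only a lightly tested starting point.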